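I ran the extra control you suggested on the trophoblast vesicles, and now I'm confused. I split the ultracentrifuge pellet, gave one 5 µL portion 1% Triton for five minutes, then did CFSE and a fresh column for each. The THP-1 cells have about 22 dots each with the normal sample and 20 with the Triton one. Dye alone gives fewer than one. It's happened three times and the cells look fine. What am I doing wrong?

Probably nothing in your handling. Brief Triton before CFSE can leave the signal almost unchanged, because CFSE labels any protein and the column selects only by size. The dots could be aggregates that pelleted with the vesicles or formed after lysis, or surviving vesicles, since 5 µL of dense pellet gets very little detergent. Your counts can't tell these apart, though the dye-only result makes free dye unlikely.

1. Test lysis first. Resuspend 5 µL thoroughly in 100 µL PBS with a final 1% Triton, and leave it for 30 minutes at room temperature, vortexing occasionally. Include a mock-treated portion, then label, run columns and dose equal eluate volumes. This may not clear the dots, but if they largely disappear, adopt that treatment.
2. If they persist, blot the early fractions for syntenin or TSG101 and check by electron microscopy. Surviving bilayers mean incomplete lysis, while fluorescence without bilayers or marker suggests aggregates.
3. For aggregates, purify before labeling, ideally by iodixanol flotation, since size exclusion won't remove large ones. Then repeat the Triton control.
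4. Process unconditioned medium alongside. Dots there implicate serum or supplements, so try collecting in serum-free medium. A clean result won't exclude cell-derived aggregates.

Read the fractions on a plate reader first, which may save you a cell experiment. If the cleaned prep still resists Triton, try a genetic label such as CD63-GFP, provided your trophoblasts can be transfected. Your cells may well be taking up vesicles, but for now report the dots as cell-associated CFSE-labeled material.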